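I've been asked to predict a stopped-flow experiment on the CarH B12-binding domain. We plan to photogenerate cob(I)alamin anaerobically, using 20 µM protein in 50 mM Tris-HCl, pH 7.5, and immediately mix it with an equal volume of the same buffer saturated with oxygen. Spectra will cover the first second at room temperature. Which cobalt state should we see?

There's a huge, unvaried excess of one additive here, and that can give minor chemistry a major role. I think of ascorbate, added to feed electrons to dye aggregates, which can instead dissolve them, probably by displacing their counterions. For CarH, Co(I) slips to Co(II) faster in Tris than in phosphate, so an anaerobic lifetime in Tris undersells the protein.

But that route needs time, about an hour for completion. We're mixing straight away with oxygen, which takes Co(I) to Co(III) in about a millisecond. The slow route can't compete, and phosphate wouldn't preserve Co(I) in oxygen either.

I'll keep the Tris and run it as planned. I expect the 388 nm band to vanish, largely within the mixing time, leaving Co(III) absorbance around 352–359 nm with no build-up of Co(II).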